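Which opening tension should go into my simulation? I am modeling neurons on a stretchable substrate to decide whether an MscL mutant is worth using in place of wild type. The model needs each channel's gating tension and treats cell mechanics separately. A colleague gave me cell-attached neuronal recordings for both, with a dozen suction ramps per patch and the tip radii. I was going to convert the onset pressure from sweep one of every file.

That could overestimate the mutant's gating tension and make switching look pointless. Initial sweeps often contain small, bursty partial responses with nearly variant-independent thresholds. The difference emerges in later full responses, recognizable as larger, steadier currents that close sharply.

Identify those without seeing genotype or pressure, average their onset pressures per cell, and never substitute partial values. Then use τ = γ + rP/2, where γ is 0.0016–0.0037 N/m, r is tip radius in meters and P is suction in pascals. Evidence remains limited, so ask for excised patches as a cross-check.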